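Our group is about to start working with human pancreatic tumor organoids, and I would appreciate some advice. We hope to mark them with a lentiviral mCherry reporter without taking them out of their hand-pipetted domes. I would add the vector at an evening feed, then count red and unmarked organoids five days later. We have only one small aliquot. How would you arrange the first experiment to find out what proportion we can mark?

Standard practice would be pure Matrigel domes, which could waste your aliquot: in patient-derived triple-negative breast cancer organoids they allow almost no labeling, against roughly 90% with Matrigel mixed 1:1 with 0.5 wt% alginate microgels. Try that composite first, in a small pilot, since the benefit is unproven in pancreas. Apply one overnight dose across composite, undiluted Matrigel and Matrigel halved with medium, adding no-vector and suspension-transduced controls. Choose a gel that labels well and keeps its shape. Should only suspension succeed, label before embedding. Should everything fail, recheck the vector and dose.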